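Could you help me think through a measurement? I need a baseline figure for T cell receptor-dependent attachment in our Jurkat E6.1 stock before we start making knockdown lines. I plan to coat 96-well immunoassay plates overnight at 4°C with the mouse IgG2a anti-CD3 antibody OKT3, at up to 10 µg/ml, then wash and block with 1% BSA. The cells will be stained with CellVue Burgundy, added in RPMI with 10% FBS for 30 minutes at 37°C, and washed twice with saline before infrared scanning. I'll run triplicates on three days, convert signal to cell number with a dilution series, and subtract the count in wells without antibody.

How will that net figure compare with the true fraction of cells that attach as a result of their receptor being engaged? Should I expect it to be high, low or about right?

It should be about right, as a measure of receptor-dependent attachment that survives your two washes.

With an intact IgG2a on the plate, one might wonder whether cells could hold on to its Fc region, since that binding would be absent from the uncoated wells and would survive your subtraction. However, this requires Fcγ receptors, particularly the high-affinity CD64, and Jurkat E6.1 cells essentially lack them. It would matter for monocytes, but here OKT3 will bind the cells through CD3.

The wells without antibody account for background sticking to blocked plastic, and the dilution series converts signal to cell number, provided you make it from the same stained batch and stay in the linear range. Divide the net count by the number of cells added, and use a dose on the plateau of the OKT3 curve for your baseline. That figure covers both direct anchoring through CD3 and the spreading that follows, both of which result from receptor engagement. Keep the washing consistent so that you can compare the knockdowns against it.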